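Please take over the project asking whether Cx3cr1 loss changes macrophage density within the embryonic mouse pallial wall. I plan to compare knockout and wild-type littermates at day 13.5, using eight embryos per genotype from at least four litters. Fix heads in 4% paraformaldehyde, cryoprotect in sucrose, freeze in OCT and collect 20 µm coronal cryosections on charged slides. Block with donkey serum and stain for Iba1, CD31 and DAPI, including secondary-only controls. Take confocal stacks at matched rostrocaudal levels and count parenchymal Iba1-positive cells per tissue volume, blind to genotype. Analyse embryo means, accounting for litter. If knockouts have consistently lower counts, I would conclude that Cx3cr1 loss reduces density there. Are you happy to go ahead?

Counting macrophages fairly requires that they remain in place and stay equally detectable in both genotypes. Fixing whole heads preserves the pallial wall with its neighbouring tissues and avoids the selective losses of dissociation. Macrophages floating in the ventricle or loosely attached to its surface could wash off during sectioning and staining. That would matter for a study of ventricular cells or entry routes, but the cells counted here are embedded in fixed tissue and should be retained.

Detection is the next concern. Iba1 labels macrophages without relying on the Cx3cr1 locus, so the comparison avoids the unequal brightness that a knock-in reporter could introduce. Loss of the receptor might alter cell shape or Iba1 intensity, but confocal stacks with DAPI allow cell bodies to be distinguished from fragments of processes. There is no particular reason to expect a whole population to become invisible, and 20 µm sections should permit adequate antibody penetration.

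Cells could also be assigned to the wrong compartment, especially because the meninges are rich in macrophages and the wall is thin at this age. DAPI defines the tissue boundaries, CD31 identifies vessels, and secondary-only controls help expose background from blood cells. Matched levels and littermates limit regional and developmental differences, while counting per volume accounts for wall thickness. Shrinkage should be similar under identical processing.

Lower counts could arise because knockout cells remain in the meninges or ventricle, divide less or die more often. These are alternative mechanisms for a reduced density within the wall, and the proposed conclusion does not depend on choosing among them.

The study should go ahead as planned. The risk of a misleading result from these steps appears low, and consistently lower counts would support, with reasonable confidence, the conclusion that Cx3cr1 loss reduces Iba1-positive macrophage density in the pallial wall at day 13.5.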